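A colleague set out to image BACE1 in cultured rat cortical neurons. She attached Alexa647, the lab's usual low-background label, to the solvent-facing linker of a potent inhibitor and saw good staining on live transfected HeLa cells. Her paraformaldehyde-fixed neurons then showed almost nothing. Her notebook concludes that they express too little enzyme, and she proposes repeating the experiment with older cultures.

Remake the probe with Alexa488 before growing more neurons. A dye is roughly as bulky as the inhibitor and helps determine binding wherever the linker points. A cyanine such as Alexa647 can leave a conjugate a hundredfold weaker than its sulfonated rhodamine counterpart, adequate for live overexpressing cells but useless after fixation. Her blank images therefore say little about expression, and binding matters more than low background. Because this dye ranking may not hold for every inhibitor, she should assay both conjugates beside the parent, then retest on fixed neurons.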